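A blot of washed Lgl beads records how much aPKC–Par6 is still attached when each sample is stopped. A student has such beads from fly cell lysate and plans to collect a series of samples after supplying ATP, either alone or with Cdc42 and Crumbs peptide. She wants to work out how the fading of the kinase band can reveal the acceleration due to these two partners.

Release time is roughly the wait for ADP to leave plus the time for ATP binding, phosphorylation and separation. The regulators appear to shorten the first term. Washed complexes mostly behave as empty, making that term zero, so ATP alone clears most within minutes. It follows that she must restore the wait. She should preload with 10 µM ADP and 10 mM MgCl2, then compare early slopes at 16 °C in 100 µM ATP, with and without regulators. Because ADP occupancy is inferred, she should verify that preloading suppresses ATP-only release.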